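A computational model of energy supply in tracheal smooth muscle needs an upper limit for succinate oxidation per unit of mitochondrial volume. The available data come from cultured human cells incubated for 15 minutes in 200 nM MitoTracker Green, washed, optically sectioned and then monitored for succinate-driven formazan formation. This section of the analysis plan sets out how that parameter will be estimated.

We will estimate the limit from new measurements, because MitoTracker Green can leave succinate dehydrogenase activity depressed after washout, even with an artificial electron carrier. The existing rates would probably set the ceiling too low, and no accepted multiplier repairs them.

Sister cultures will instead express matrix-targeted GFP, and each cell's blank-corrected rate will be divided by its mitochondrial volume fraction. GFP seems to preserve activity, but support is limited, so we will check against unlabelled cells. All model volumes will come from GFP, which yields larger fractions than MitoTracker.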